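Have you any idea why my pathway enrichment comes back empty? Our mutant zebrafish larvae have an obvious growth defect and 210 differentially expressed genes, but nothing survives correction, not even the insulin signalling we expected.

My best bet is that too few of your 210 genes are reaching the test. Zebrafish pathway annotation is patchy, so after ID conversion you may have only 60 to 80 in KEGG, spread too thinly to survive correction. Check how many your tool actually used, then work through these causes.

1. Genes are being lost in mapping. If more than about a fifth aren't recognised, check the species and use Ensembl IDs from the release you counted against. If they are recognised but unannotated, try human orthologues from ZFIN, collapsing duplicated paralogues in both the list and the background.

2. The cutoff discards modest, coordinated changes. Run GSEA, for example with fgsea, on all expressed genes ranked by the signed test statistic. Use Hallmark or Reactome sets of 15 to 500 genes. This is the most useful single rerun.

3. The test setup is diluting the signal. Analyse upregulated and downregulated genes separately, use one collection at a time, and take the genes you actually tested as the background.

4. Insulin signalling has changed, but its components' transcripts haven't. The pathway works largely through phosphorylation, so look at responsive genes such as igfbp1a and pck1, and at FOXO and mTORC1 target signatures. A blot for phospho-Akt and phospho-S6, with totals, is more direct.

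5. Whole larvae are blurring the picture, if that is what you sequenced. Changes in a small organ get diluted, and developmental delay adds unrelated differences. Check the PCA for outliers and clutch effects, and include clutch in the model if samples are paired. Next time, collect both age-matched siblings and size-matched controls with feeding standardised.

If the ranked analysis and blots are also negative, the growth defect may well lie outside insulin signalling. Read through your top 50 genes and look up where they are expressed in Daniocell. A shared tissue can tell you what to dissect or stain next, even when no pathway scores.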